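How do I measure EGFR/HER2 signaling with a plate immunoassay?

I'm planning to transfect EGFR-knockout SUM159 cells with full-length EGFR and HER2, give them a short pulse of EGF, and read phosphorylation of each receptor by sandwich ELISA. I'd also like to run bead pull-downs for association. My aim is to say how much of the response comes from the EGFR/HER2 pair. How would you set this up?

With wild-type receptors, EGF will also drive EGFR homodimers, and your phospho-EGFR wells cannot tell you which partner was responsible. Separate the contributions through the constructs.

Replace EGFR's dimerization arm, residues 266–281 with the signal peptide included in the numbering, with a glycine–serine linker. This works because EGFR needs its arm to pair with itself, while pairing with HER2 requires only HER2's arm. Expect EGFR self-association and EGF-induced EGFR phosphorylation to drop steeply, though not necessarily to background. HER2 binding and HER2 phosphorylation persist.

Transfect these combinations, and test each with and without EGF:

- Wild-type EGFR with HER2 gives the combined response.
- Arm-replaced EGFR with HER2 gives the response with homodimers largely disrupted.
- Each EGFR construct without added HER2 shows the starting and residual signals.
- Arm-replaced EGFR with HER2 whose own arm, residues 270–285, is replaced provides the negative control.

Normalize each phosphorylation signal to the corresponding total receptor, and include blank beads in the pull-downs. Use the EGF-induced HER2 phosphorylation retained with arm-replaced EGFR, relative to the negative control, as your heterodimer readout.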